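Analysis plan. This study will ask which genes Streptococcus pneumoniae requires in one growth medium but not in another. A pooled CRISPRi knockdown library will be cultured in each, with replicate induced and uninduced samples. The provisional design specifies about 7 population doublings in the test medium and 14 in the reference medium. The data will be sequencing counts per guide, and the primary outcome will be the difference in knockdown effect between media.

We will first equalize doublings and handling wherever feasible. Log2 fold changes in pooled pneumococcal CRISPRi scale nonlinearly between 7 and 14 generations, so per-generation scores can misidentify medium-specific genes.

Where doublings remain unequal, we will plot the longer screen against the shorter. A straight relationship with slope near two will justify division by generations. Curvature confined to near-zero counts will make those values bounds, with the rest scaled.

Other departures will trigger harvests of one medium at both durations under identical handling. If proportionality returns, we will retain the between-media difference. If not, we will rerun with equal doublings or try cyclic LOESS, aligning samples' estimated strain doublings along smooth curves.

*A collaborator asks, "How much can we trust that alignment, and what if it doesn't work?"*

It is workable, but it has no demonstrated advantage over alternatives and can erase true global differences. We will accept hits that depend on it only after individual mutants confirm them. If they fail, we will repeat the screen with matched generations.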